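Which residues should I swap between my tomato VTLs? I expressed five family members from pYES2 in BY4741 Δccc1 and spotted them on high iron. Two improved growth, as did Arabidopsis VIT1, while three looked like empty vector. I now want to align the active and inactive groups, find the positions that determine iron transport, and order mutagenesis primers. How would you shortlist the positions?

The usual approach is to pick residues that separate the two groups, but that assumes your three negatives really are inactive. A plant VTL can fail to rescue Δccc1 in BY4741 yet rescue in DY150, a W303 derivative. You could spend months swapping residues among proteins that all transport iron. VIT1 does not settle this, because a host can reveal its activity while missing a weaker one.

Establish the groups in DY150 before ordering primers.

1. Obtain DY150 Δccc1 and its parent, from another laboratory if necessary. Deleting CCC1 in a different W303 strain is a fallback that needs validating. Further BY4741 colonies cannot expose the problem.
2. Introduce each of the five plasmids into the new mutant. In the same background, prepare wild type with empty vector, mutant with empty vector and mutant with VIT1. Include an established rescuing VTL if you can.
3. Plate fivefold serial dilutions as spots on uracil-free synthetic galactose agar, with and without 5 mM FeSO4.
4. Verify that all strains grow on the unsupplemented plate. High iron should hold back the empty-vector mutant while the positive controls grow. Adjust the concentration if the contrast is poor.
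5. Reclassify each protein against the empty-vector mutant. It need not reach wild-type growth to count as active.
6. For remaining negatives, try less iron and check that the protein accumulates and where it goes. A missing or misplaced protein tells you little about transport residues.

Then align the proteins, shortlist positions conserved among rescuers but altered in the remaining negatives, and test reciprocal swaps in DY150. If all five rescue, there is no inactive group to explain. Even a persistent negative might transport iron in tomato.

The strain effect rests on little evidence and has no known cause, so your groups may hold. Running the same plasmids in both hosts is how you find out.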